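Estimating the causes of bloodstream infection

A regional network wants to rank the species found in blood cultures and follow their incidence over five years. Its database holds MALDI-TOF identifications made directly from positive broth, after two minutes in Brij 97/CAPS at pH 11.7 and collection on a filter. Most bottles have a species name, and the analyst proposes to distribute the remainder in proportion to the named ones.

These records arise from cells that withstand the buffer and remain on the filter. Neisseria meningitidis often goes unidentified, and thick-walled Cutibacterium acnes may vanish altogether, reportedly because both lyse and drain away. Proportional allocation preserves this undercount.

Build the ranking from subculture identifications instead. For each species, divide correct direct identifications by subculture-confirmed bottles to reveal any gap. Because the evidence is limited and inconsistent between laboratories, test every target's buffer tolerance in seeded blood bottles, alongside Escherichia coli, before trusting its direct counts. Wall structure cannot substitute for that test.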